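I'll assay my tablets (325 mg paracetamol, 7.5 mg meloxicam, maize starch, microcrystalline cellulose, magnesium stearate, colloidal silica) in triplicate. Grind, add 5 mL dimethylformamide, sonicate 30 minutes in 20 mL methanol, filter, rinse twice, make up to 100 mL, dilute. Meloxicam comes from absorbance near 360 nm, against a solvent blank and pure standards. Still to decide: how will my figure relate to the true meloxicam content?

The detail that stands out is the 43-fold excess of paracetamol by mass, which goes into solution alongside the meloxicam and is absent from both blank and standards. One tablet's worth in 100 mL gives 75 µg/mL meloxicam and 3,250 µg/mL paracetamol. A fivefold dilution brings these to 15 and 650 µg/mL, with a meloxicam absorbance of roughly 0.7 to 0.8 in a 1 cm cell.

To raise that reading by even 2%, paracetamol would have to contribute about 0.015 absorbance units at 360 nm. Its main band lies near 248 nm, and its tail has essentially disappeared by roughly 320 nm in this solvent. It will swamp the short-wavelength end of the spectrum, but 360 nm is far enough away that the excess makes no practical difference.

The preparation suits the rest of the tablet. Dimethylformamide dissolves meloxicam well, and 7.5 mg is a small load for that volume followed by methanol and 30 minutes of sonication. Starch, cellulose, silica and most of the stearate stay on the filter, any dissolved stearate does not absorb at 360 nm, and the two rinses recover the retained solution.

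My figure should therefore match the true meloxicam content within ordinary analytical error, roughly 2%, with no correction needed. For one tablet's weight of powder, milligrams per tablet equal the measured µg/mL multiplied by the dilution factor and by 0.1. I will report the triplicate mean and standard deviation.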